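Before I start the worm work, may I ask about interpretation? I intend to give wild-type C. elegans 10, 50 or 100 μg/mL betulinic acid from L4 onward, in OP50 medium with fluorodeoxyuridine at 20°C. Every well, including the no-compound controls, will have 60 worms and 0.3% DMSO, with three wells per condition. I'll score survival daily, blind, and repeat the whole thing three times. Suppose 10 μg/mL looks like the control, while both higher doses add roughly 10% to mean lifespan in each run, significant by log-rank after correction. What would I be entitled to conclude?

Let's go through what else each ingredient does in the well. DMSO can alter worm lifespan, but every well contains the same 0.3%, so its own effect is in the baseline. To create this result, it would have to act differently at the higher compound doses, and we have little reason to expect a substantial interaction at this low concentration. The unchanged 10 μg/mL group also argues against an artefact of dosing itself.

Next come fluorodeoxyuridine and the food. Fluorodeoxyuridine affects stress responses as well as reproduction, and OP50, if alive, can metabolize compounds and influence survival. Both are shared across groups. An indirect effect through the bacteria remains possible, although betulinic acid has little activity against E. coli, making simple antibacterial protection unlikely. These points bear on mechanism and generality, while leaving the survival comparison intact.

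Then we have the compound itself. It is very poorly soluble in water, and your higher doses are roughly 110 and 220 μM, so some may precipitate or stick to plastic. That could explain their equal effects, and we shouldn't read the plateau as saturation of a biological target.

We would be entitled to conclude that betulinic acid at nominal doses of 50 and 100 μg/mL reproducibly extends mean lifespan by about 10% over vehicle in wild-type worms fed OP50 with fluorodeoxyuridine at 20°C, with no detectable effect at 10 μg/mL. DMSO does not explain that result. Claims about a particular pathway or healthier ageing would need further measurements.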